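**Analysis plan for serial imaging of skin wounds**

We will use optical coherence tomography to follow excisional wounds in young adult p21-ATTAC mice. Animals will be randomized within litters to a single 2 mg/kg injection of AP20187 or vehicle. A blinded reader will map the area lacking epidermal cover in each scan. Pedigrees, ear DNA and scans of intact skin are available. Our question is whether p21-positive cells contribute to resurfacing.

**Population.** Both arms will be bred as homozygotes and confirmed by an assay for inserted and empty alleles. Heterozygotes will be analyzed separately. Pooling all carriers could dilute the effect, because one copy probably yields insufficient caspase at this dose. Finer imaging cannot compensate for failed killing.

**Exposure.** Injection will shortly precede wounding. Existing mRNA supplies p21 protein within about 1.5–3 hours, so waiting for senescence would miss the cells' early contribution. Drug-treated wild types will control for unrelated drug effects.

**Endpoint.** We will divide each daily area by its day 0 value, average days 1–3 per mouse, and estimate the treatment difference with a 95% confidence interval, adjusting for litter. Early epidermal tongue length will be secondary.

**Interpretation.** Additional mice will provide 24-hour p21 protein counts, separately for dermis and epidermis. Conclusions will cover only depleted populations. A heterozygote null without demonstrated depletion will be reported as inconclusive.

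**Assumptions.** Evidence for these choices is slender and inconsistent across laboratories. We will check them by comparing depletion between genotypes and including a cohort injected on day 3.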